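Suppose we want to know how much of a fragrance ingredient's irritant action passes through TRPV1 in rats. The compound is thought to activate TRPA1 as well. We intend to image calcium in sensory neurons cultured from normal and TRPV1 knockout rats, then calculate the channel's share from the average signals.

As a simple model, write the wildtype signal as W = V + A, where V comes through TRPV1 and A through TRPA1. Deletion removes V and leaves some multiple s of A, so the knockout gives K = sA. Then

W − K = V + (1 − s)A.

Subtraction therefore yields V only if s is one or A is zero. In unsensitized mouse sensory cultures given the nitric oxide donor SNAP, s is close to zero, although mustard oil still activates TRPA1. Briefly blocking TRPV1 in those cultures preserves most of the TRPA1 response. A blocked wildtype signal B thus approximates A, giving

B − K ≈ (1 − s)A.

Laboratories using other agonists get differing results, so s needs checking for this compound in rats. Begin by adding a wildtype group given 1 µM BCTC three minutes ahead of the fragrance, verifying that this silences capsaicin responses. Compare B with K for both amplitude and responder frequency. If they match, use W − K. If B exceeds K, leave that gap out of the share you credit to TRPV1.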